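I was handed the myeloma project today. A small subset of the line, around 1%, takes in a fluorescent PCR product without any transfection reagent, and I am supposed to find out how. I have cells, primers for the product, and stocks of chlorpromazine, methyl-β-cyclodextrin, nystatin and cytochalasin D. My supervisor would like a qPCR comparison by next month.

Most people would start with a standard dose of each drug and compare pellets. But if a drug makes another 1% of my cells leaky, their DNA could replace everything it blocked, even after surface digestion. Heavier damage could multiply the signal tenfold or more.

My working model is ratio ≈ remaining uptake + kd/f. I will measure f, the competent fraction, after protease stripping and confirm it confocally. An impermeant dye present with the DNA will give d, the newly leaky fraction. Probe brightness in leaky versus competent cells will give k.

My priority is finding doses where kd/f is much smaller than the drop I want to see. I will titrate several drugs per pathway in this line, watching for extra positive cells and fluorescence in unrelated channels. Persistent leakage means sorting intact cells or substituting drugs.

Then I can run DNase, proteinase K and genome-normalized qPCR, with cell counts alongside. I will believe only repeatable decreases from independent inhibitors. These precautions rest on reasoning, so I will also check whether dye and excess probe coincide.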